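**Present but out of reach**

A protein purifier naturally assumes that a soluble, histidine-tagged protein will stick to a nickel column. Yet fusions with positively charged peptides often flow through, possibly because the tag is tucked away. Overnight incubation with a mild detergent improves capture.

Similarly, routinely fixed hippocampal neurons may fail to stain for nitric oxide synthase, although lighter fixation reveals the enzyme. The fixative probably obscures the antibody's site. Both methods need access to one small feature, and overlook molecules that deny it.

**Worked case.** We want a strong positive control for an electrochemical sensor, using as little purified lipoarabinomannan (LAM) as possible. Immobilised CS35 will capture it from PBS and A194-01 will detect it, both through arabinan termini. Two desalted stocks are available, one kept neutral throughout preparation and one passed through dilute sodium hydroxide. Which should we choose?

The termini correspond to the tag, and their natural succinate esters to the fixative's modifications. The neutral stock keeps these esters, so it probably wastes antigen. Because they are covalent and already present, neither detergent nor gentler handling removes them.

Base does. Deacylated LAM saturates the corresponding ELISA at about 8- to 10-fold lower concentration, probably through unmasking. It coats plastic poorly without its anchor lipids, but suffers no net penalty under antibody capture. Favour the second stock, checking that its treatment approximated 0.25 N NaOH for two hours at 37 °C. Since the sensor is untested, first titrate both at matched carbohydrate concentrations.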